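A quick look at a gel can suggest that a polysulfide-treated protein consists of single subunits when it really consisted of linked pairs. The bulky label used to reveal extra sulfur probably breaks the fragile bridge between them. An unlabeled portion, run without reducing agent, shows the earlier state.

A faint PCR peak can be just as persuasive. The plant messenger RNA bZIP60 is shortened by splicing, yet entirely unspliced template can yield a little product of the spliced size, probably because a double hairpin disturbs copying. In both assays, detection manufactures a form that is then credited to the sample.

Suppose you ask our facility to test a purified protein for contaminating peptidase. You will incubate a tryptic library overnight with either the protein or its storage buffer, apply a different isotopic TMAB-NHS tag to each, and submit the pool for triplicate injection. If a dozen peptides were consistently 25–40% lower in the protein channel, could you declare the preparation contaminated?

This test also transforms its sample before reading it, and whatever is diverted into a new form is missing from the old. Your tags occupy the place of the gel label or the PCR, although here it is the disappearance that misleads. A clean protein could be rejected because its tag consumed peptide, and repeat injections would faithfully reproduce the error. Subtracting a blank, as one can with unspliced template in the PCR, fails here because your buffer control receives a different reagent.

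TMAB-NHS preparations can contain impurities that iodinate Tyr and His and cyanylate Cys, so those decreases alone would not establish contamination. Ask us to search for monoiodination (+125.897 Da), diiodination (+251.793 Da) and cyanylation (+24.995 Da). By default, we advise omitting all peptides with these residues from quantification. Deleting only the modified entries leaves the depleted parents in your table. Then repeat at several protein doses with reassigned tags, and report peptidase activity only if losses among the retained peptides track the dose.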